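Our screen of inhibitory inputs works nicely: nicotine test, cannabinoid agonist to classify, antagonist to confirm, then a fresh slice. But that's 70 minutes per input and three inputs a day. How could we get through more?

I'd classify with depolarisation-induced suppression of inhibition (DSI) and keep the agonist and antagonist for a subset. Long applications of those drugs cost you both the time and the slice, whereas DSI recovers in about a minute. Step the cell to 0 mV for 2 to 5 seconds, sample IPSCs every 2 to 3 seconds, and average three trials about two minutes apart. Keep internal EGTA low, around 0.1 to 0.2 mM, and test soon after break-in, because DSI needs a calcium rise and can run down.

Validate this by adding DSI to the start of your present protocol for the next ten or so inputs. If the classifications agree, accept clear DSI as cannabinoid sensitive and use the drugs only on ambiguous or negative inputs that matter. A negative is weaker evidence, since the postsynaptic cell may simply release little endocannabinoid, though DSI at another input onto that cell largely settles this.

Next, test two inputs per cell, using two stimulating electrodes alternately. Check that they are independent by confirming that a pulse to one doesn't alter the response to the other 50 ms later. Both then share every drug application, which could nearly double your yield even if your cells show no DSI.

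Nicotine then becomes the limit, because bath application leaves receptors desensitised. If you only need to know whether an input responds, puff it locally and move to a distant, upstream site for the next cell. A puff of 1 mM acetylcholine with atropine in the bath recovers faster, but keep bath nicotine if sustained exposure is what you're studying. Expect roughly 20 to 30 minutes per cell.

If you need pharmacology on every input, shorten the agonist step, since classification needs no plateau. Apply 1 µM WIN 55,212-2 for 2 minutes to submerged 300 µm slices at 10 to 12 ml/min and 32 °C, and compare the averaged dip, including failures, with baseline. This can wash out in about 5 minutes without antagonist, probably because little drug accumulates. Recovery is uncertain with slower flow or repeated pulses, so verify it in pilot recordings before reusing slices. You can also record two cells at once and run the antagonist on only a representative few. Save any long application for your last cell in each slice, and rinse the lines with ethanol and then water, since cannabinoid carryover can make later inputs look insensitive.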